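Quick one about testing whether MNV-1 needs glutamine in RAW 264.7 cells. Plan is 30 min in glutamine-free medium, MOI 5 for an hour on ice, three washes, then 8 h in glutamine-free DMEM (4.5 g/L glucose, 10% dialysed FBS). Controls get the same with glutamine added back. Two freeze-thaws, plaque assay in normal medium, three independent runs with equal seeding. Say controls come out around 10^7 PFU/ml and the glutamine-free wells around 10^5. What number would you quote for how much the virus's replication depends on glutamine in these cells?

Going from 10^7 to 10^5 PFU/ml is a hundredfold drop, so I'm asking what else could produce a gap that large. Could the cells simply be dying without glutamine? Cell loss alone would require about 99% of the productive cells to disappear. RAW 264.7 cells use plenty of glutamine, but under ten hours without it, with high glucose and dialysed serum, should mostly slow their growth. I'd roughly expect less than a twofold difference in viable cell number. A parallel uninfected viability well would document that, but death is an unlikely explanation.

I also wonder how much of the 10^5 is inoculum that survived the washes. At MOI 5 it could be an appreciable share. However, carryover should be similar in both arms, and subtracting it would only enlarge the fold difference, moving the reduction from 99% closer to 100%. A well harvested straight after washing would show whether any new virus was made without glutamine, but the strong dependence stands either way.

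I'd quote about a 100-fold reduction in infectious yield at 8 hours without glutamine, equivalently 2 log10 or 99%, calculated from the mean log difference across the three runs. That supports MNV-1 replication depending strongly on extracellular glutamine in these cells over a single cycle, though it doesn't identify which step needs it.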